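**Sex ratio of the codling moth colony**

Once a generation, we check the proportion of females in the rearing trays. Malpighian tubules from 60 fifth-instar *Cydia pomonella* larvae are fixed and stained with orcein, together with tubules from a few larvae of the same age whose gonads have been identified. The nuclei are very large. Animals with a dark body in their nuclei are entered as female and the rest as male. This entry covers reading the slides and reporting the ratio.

1. Confirm the species and stage. The female W chromatin body can be tiny or absent in the highly polyploid nuclei of some moths, notably fifth-instar *Lobesia botrana*. In codling moth it stays large and single, so these larvae are suitable.
2. Read the reference slides as usual, because clear bodies in the females show that the stain worked.
3. Inspect many nuclei per larva, since one can mislead. Score a consistent body as female and its absence as male.
4. Report females divided by the total. No correction is needed.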